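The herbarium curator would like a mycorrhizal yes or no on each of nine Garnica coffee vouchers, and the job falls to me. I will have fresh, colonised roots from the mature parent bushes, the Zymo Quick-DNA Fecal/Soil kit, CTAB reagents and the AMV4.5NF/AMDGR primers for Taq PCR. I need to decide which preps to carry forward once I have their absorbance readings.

Those readings come from everything in the eluate that absorbs ultraviolet light, so they don't directly measure amplifiability. From mature, colonised Garnica roots, kit DNA gives the band at roughly 1.1 (A260/280) and 0.3 (A260/230), while slightly better-looking CTAB DNA fails at equal nominal input. I'll use the kit. Before discarding anything, I'll amplify it neat, 1:10, 1:50 and 1:250, with and without added target to expose inhibition. Provided target alone amplifies and water stays blank, I'll keep every prep giving a roughly 300 bp band without added target.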